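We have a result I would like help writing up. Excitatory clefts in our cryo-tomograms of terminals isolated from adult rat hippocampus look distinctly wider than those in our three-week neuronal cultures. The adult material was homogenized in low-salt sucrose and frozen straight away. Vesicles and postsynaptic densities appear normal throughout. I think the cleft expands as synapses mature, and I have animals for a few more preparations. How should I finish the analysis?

Data like yours can arise during homogenization. Some terminals come away with a sealed postsynaptic compartment and are called synaptoneurosomes. Others, the synaptosomes, keep just an open piece of membrane, which can remain attached at a greater distance. Provisionally expect about 40 nm for these, 32 nm for sealed structures and 31 nm for intact contacts. That excess of roughly 30% could pass for maturation, and normal vesicles and densities would not alert you.

The decisive comparison lies within your adult material.

1. Trace every postsynaptic membrane through its tomogram before remeasuring. Label it sealed, open or uncertain, without using the gap as a clue.
2. For new preparations, spin the homogenate at 800 g for 10 minutes and freeze the supernatant, which contains both classes. They then share age, buffer and imaging conditions, whereas your cultures do not.
3. Use one definition of width everywhere. Distances between bilayer centers exceed those between facing surfaces by about 4–5 nm.
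4. Give each class its own mean, spread and count. Combining them yields approximately 32 + 8f nm for an open fraction f, so the answer would depend on breakage.
5. Calculate open minus sealed for each preparation, and see whether the difference recurs. Animal age cannot explain a difference within one homogenate.
6. Compare the sealed class with your cultures. If they agree and only open structures are wide, your data do not support expansion with age. If both classes differ, investigate buffers, tissue source and measurement settings before crediting maturation.

Take native distances from intact synapses or sealed terminals that pass this check. Keep the thinner, less crowded synaptosomes for receptor averaging.

Support for this effect comes from one laboratory, its mechanism is untested, and it may be absent in purified terminals returned to saline. Rely on your own paired differences over my approximate figures.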